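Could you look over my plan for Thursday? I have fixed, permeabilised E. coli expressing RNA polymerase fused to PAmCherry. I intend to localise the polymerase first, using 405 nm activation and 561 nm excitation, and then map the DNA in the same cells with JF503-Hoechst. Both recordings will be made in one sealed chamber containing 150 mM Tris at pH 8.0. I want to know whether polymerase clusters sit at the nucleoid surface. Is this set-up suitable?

Yes, go ahead with your Tris. When JF503-Hoechst is used alone in fixed bacteria, a Tris buffer with 100 mM cysteamine is worth choosing because it gives brighter spots than PBS. Your chamber also contains PAmCherry, however, and reducing buffers can impair photoactivatable proteins. Thiol-free 150 mM Tris at pH 8.0 is the appropriate choice, and the DNA probe works in it.

Before sealing, add fiducial beads and 400 pM probe. Use a spare chamber to see whether you can approach 800 pM without overlapping spots.

Record PAmCherry first, raising the 405 nm power gradually to keep activation sparse until few new molecules appear. Then collect 10,000–15,000 DNA frames in HILO, with 20–30 ms exposures at 1–5 kW/cm².

Correct drift and register the channels using the beads. Estimate nearest-neighbour precision separately for each channel, then merge consecutive localisations. Finally, measure the distance from each cluster to the nucleoid boundary, treating offsets smaller than your combined localisation and registration uncertainty as unresolved.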